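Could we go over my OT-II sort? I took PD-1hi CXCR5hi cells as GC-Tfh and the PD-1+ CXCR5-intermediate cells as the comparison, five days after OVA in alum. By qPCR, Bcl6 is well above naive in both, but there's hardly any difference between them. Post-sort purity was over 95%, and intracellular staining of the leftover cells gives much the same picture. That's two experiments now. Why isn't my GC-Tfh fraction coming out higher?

Most likely your brightest cells aren't GC-Tfh yet at day five. Cells can become PD-1hi CXCR5hi before germinal centers form, while their Bcl6 still matches the intermediate gate. Dendritic cell priming lifts Bcl6 above naive, but the much higher GC-Tfh level takes further differentiation with B cells. With good purity and RNA and protein agreeing, I'd believe the result.

These are the explanations I'd consider, in order:

1. You are sampling too early. The pattern in influenza-draining nodes may not hold for OVA in alum, so compare days five, eight and eleven with fixed gates before sorting again, staining Fas and GL7 on B cells. Call the high fraction GC-Tfh only once GCs have formed and its Bcl6 clearly exceeds the intermediate fraction's.
2. Your gates divide one continuous population. Purity only shows that cells landed where you asked. Leave a gap between gates, and include CXCR5-negative activated OT-II cells, which should have clearly less Bcl6.
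3. Bcl6 may separate these subsets only modestly in your model, especially as mRNA. Use protein MFI, since percent positive hides the difference, and add S1pr2, which should be higher in GC-Tfh, and Ccr7 and Selplg, which should be lower.

First, use your existing files to plot Bcl6 across narrow slices of CXCR5 and PD-1, and run those transcripts on leftover cDNA. A rise confined to the brightest cells points to gating, while a plateau with similar transcripts favors timing.

If the fractions still match later, stain sections for your congenic marker, IgD and GL7 to see whether OT-II cells are entering GCs. Their numbers contract, so plan to pool nodes for later sorts.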